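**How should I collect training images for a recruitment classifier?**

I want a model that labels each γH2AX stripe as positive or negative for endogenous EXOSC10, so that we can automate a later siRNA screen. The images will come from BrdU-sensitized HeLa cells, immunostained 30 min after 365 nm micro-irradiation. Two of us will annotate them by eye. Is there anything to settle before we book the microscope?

**Best answer:** Settle the sample preparation, because your labels depend on it. With so much HeLa EXOSC10 residing in nucleoli, its stripes are difficult to see. Annotators risk marking real recruitment as negative, and the model would learn their mistakes.

Incubating the cells with 40 nM actinomycin D for the hour before irradiation brings EXOSC10 out into the nucleoplasm and yields more conspicuous stripes. Stay near that concentration, which favours inhibition of RNA polymerase I. Doses that shut off polymerase II leave fewer positive tracks.

Start with one vehicle dish and one treated dish, acquired identically with some unirradiated cells in view. Easily labelled vehicle stripes mean you can do without the drug. If γH2AX increases with treatment, reduce the dose.

Record the treatment in your metadata, since scores from these images won't estimate recruitment in untreated cells. If the pilot turns doubtful stripes into clear ones at unchanged γH2AX, use the same pretreatment for the training set, the test set and every well of the screen.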